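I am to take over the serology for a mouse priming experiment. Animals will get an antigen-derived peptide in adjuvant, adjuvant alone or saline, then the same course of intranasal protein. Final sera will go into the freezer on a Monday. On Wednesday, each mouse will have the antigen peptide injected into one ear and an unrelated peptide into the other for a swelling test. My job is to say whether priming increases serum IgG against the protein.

An unrelated peptide is going into these animals, so I should think about whether it can reach my readout. Used for priming, at least one such peptide lowers mouse IgG against a later intranasal protein about threefold. A test peptide that leaves the response alone then seems to enhance it. That is why a priming experiment with a control peptide needs an adjuvant-only group carried to the end, and why the test group has to exceed both.

Here the calendar settles it. My sera will be frozen two days before any mouse meets the unrelated peptide. Whatever causes that suppression, an injection on Wednesday cannot change the antibodies in a tube filled on Monday. The peptide is simply the comparison for ear swelling.

The baseline I need is already in the design, and the saline group will show whether the adjuvant does anything itself. I will run the ordinary ANOVA on log titers, take the confidence interval for peptide priming minus adjuvant alone, and read the result as usual, with no extra groups.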